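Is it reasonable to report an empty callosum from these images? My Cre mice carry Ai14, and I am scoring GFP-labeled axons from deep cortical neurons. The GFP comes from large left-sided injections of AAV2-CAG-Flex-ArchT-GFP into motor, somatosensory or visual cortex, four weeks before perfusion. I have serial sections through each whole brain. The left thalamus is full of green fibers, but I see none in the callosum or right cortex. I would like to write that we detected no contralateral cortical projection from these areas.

Go ahead and report it that way, giving the areas and injection sizes.

An empty tract is misleading when the only label is a transgenic reporter. That relatively weak signal can show a thick bundle yet miss isolated axons, and because both hemispheres express it, incoming branches blend with local ones. Your mice carry Ai14, but the axons you scored contain a strongly expressed, membrane-bound viral label delivered to one side. A green fiber on the right would stand out. You also used large injections in several areas and have the target tissue in view, so your sentence needs no new experiment.

Finish the analysis in the ordinary way.

1. Document each injection site, showing that the green cell bodies are tdTomato-positive and restricted to the intended layer of the left hemisphere.
2. Make a table with one row per mouse, giving the source area, injected volume, spread of labeling and expression time.
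3. Record the callosum and the right cortex as separate observations. Note which sections cover the region mirroring each injection, since readers will look there first.
4. Show the injection site, thalamus, midline and opposite cortex in the figure, and supply the imaging settings and section spacing.
5. Write: "No GFP-labeled axons were detected in the corpus callosum or contralateral cortex after large unilateral injections into motor, somatosensory or visual cortex." Refer to your table for the sizes.

Keep the conclusion tied to the areas you injected, as you already propose. If a later paper depends on the stronger claim that these neurons never cross, support it with an independent method, such as reconstructing single axons labeled with biotinylated dextran amine. For the statement you want to make now, your existing material is appropriate.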